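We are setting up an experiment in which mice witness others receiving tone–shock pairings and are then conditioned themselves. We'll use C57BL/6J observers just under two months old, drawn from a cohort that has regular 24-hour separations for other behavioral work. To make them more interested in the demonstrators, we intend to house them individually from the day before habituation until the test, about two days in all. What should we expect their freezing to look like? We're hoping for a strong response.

Expect less freezing than you would get by leaving them together. In young C57BL/6J observers with repeated earlier isolations, two days alone lowers freezing, mainly once their own tone–shock trials begin. You could easily come away thinking that the strain learns poorly. Isolation might blunt the boost from witnessing distress, or it might reduce conditioning or freezing generally. The plan I recommend is the same in both cases.

1. Drop the individual housing. Keep observers with their cagemates, for example four per cage, before habituation and between all sessions.
2. Assign some to witness tone–shock pairings and others to witness tones only, so that you can measure what observation adds.
3. Habituate them, give one priming shock, and run two daily sessions in which they can hear and smell the demonstrators.
4. Test about 15 minutes after the second session. They can spend that interval alone and still show enhanced freezing.
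5. Score the initial tone-only responses on their own, since these are the cleaner measure of socially acquired fear.
6. Score the direct conditioning trials next, using a shock that keeps freezing below ceiling. This is where you should see most of the gain from group housing.

The housing effect is known for this schedule in seven- to eight-week-old mice from mixed-sex, mixed-strain cages, and it may not carry over if your setup differs. Should you need to measure it, randomize cages from one cohort to group or single housing, give both arms clean cages 24 hours before habituation, and run them together with both witnessing conditions. A drop concentrated in shock witnesses means a reduced observational boost, and an equal drop in tone-only witnesses means a general effect.

For the strong response you want, leave the observers in their groups and take them out only for procedures.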